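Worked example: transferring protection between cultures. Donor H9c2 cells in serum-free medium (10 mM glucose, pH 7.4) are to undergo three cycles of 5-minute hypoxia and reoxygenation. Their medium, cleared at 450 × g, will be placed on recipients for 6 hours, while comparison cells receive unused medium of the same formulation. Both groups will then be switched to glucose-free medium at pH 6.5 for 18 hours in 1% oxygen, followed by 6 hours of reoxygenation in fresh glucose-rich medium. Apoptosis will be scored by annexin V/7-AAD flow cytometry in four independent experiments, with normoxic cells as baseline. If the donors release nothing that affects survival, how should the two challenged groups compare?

The obvious expectation is that the two challenged groups will show the same amount of apoptosis. They undergo the same glucose withdrawal, acidosis, hypoxia and reoxygenation, and the donors have added nothing that affects survival.

Cells also take things out of medium, however, so used and unused medium are not strictly identical. If the donors consumed enough glucose, recipients might spend six hours under a mild metabolic stress that either preconditioned or weakened them. That would produce a difference without any released factor.

For this to happen, the depletion would have to be substantial. Three cycles of five-minute hypoxia and similarly brief reoxygenation take about half an hour. As a rough, generous estimate, a million cells consuming one micromole of glucose per hour in 2 mL would lower its concentration by 0.25 mM in that time. Recipients would start with about 9.75 mM instead of 10 mM, and both concentrations are ample. The accompanying acid load is small for a buffered medium, and any remaining oxygen deficit disappears during handling and incubation. The spin removes detached donor cells, and both groups experience the same lack of serum. Both media are then replaced before the challenge, so the small glucose difference does not carry into the 18 hours of hypoxia.

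The straightforward expectation therefore holds. Relative to normoxic cells, both challenged groups should have fewer viable cells and more annexin V-positive cells, including early apoptotic cells that exclude 7-AAD and late apoptotic or necrotic cells that take it up. The absolute level of death may vary among the four experiments, but there should be no consistent difference between cells given donor medium and those given unused medium.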